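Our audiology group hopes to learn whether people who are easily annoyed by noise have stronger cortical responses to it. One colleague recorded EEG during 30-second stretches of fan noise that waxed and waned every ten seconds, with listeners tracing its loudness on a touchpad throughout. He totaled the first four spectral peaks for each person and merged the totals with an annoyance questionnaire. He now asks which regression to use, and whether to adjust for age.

The touchpad was moving in time with a 0.1 Hz sound. Such tracking can produce harmonic peaks, so any regression on these totals might relate annoyance to rating behavior. Rebuild the predictor from the fundamental before considering age.

Start from data high-passed no higher than about 0.02 Hz, and remove recurring transients, which can mimic slow oscillations. Use s0 − s1 + s2, where s0 is the trial, s1 its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and then a Gaussian of 1-second full width at half maximum. At a preselected central cluster, average the trials' log power and calculate L(0.1) − [L(0.067) + L(0.133)]/2.

Fit the regression only if these scores exceed zero across listeners and phase coherence, |mean(exp(iφ))|, exceeds a random-phase null. Slow sound may fail these checks, in which case report that there is no reliable response to correlate.

Harmonics become usable only if they persist in no-rating recordings and are estimated from them. The supporting evidence is narrow, so without that control even the fundamental remains provisional. It is also unvalidated as a measure of hearing sensitivity.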